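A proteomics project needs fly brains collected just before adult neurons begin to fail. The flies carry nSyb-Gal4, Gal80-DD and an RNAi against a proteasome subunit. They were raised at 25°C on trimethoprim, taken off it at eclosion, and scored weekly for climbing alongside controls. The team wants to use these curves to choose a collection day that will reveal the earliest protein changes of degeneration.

Write the climbing deficit as D(t) = L + A(t), where L comes from developmental knockdown and A(t) from adult knockdown. Dating the onset of A requires L to be near zero, but trimethoprim at 25°C leaves Gal4 substantially active. Subtracting L would still leave damaged brains in your samples.

Therefore shrink L itself: rear on 1 mM trimethoprim at 18°C, then give new adults plain food at 25°C. Since A(1) should be small, D(1) estimates L. Confirm it is near zero, and stain larval and day-1 neurons for ubiquitinated aggregates, because reporters can miss leak. Choose your day from the new curves.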